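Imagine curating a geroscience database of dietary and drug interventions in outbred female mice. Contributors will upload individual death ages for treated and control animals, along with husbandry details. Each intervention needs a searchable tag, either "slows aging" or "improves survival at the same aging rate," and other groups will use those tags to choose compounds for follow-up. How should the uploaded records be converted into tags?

Each upload comes from one cohort under one husbandry regime. Deaths divided by time at risk estimate its hazard. Writing each arm as ln h(t) = a + bt, with t measured from treatment onset, and subtracting control from treated gives

ln HR(t) = Δa + Δb·t.

The Cox ratio is roughly an average of this line over the ages when deaths occur. An average does not fix a line's tilt, so agreement on overall benefit cannot imply agreement on Δb, the quantity your tags depend on.

Such disagreement does occur. For rapamycin and caloric restriction in diverse females, differently fed and housed cohorts can share a hazard ratio yet have very different Gompertz splits, even when one split is highly significant.

A tag therefore requires a comparison across independent cohorts with a common starting age. Calculate Δb₁ − Δb₂, with standard error √(SE₁² + SE₂²), and do likewise for Δa. A wide interval spanning zero is not agreement, and the number of cohorts needed for confirmation remains unknown.

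Store curves and hazard ratios for every upload, attach condition-specific tags only to recurring splits, and set all other entries to "unclassified."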